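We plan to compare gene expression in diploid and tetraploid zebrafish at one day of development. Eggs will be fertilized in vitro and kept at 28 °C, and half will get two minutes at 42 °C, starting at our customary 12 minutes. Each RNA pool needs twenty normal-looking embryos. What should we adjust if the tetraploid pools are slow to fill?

**Too few normal tetraploids at one day**

Check the start time first. Heat tolerance changes within minutes and peaks briefly at 18 minutes after fertilization. Among embryos that stall and then cleave normally, a shock at that point leaves more looking normal than earlier or later shocks do. A 12-minute shock stalls cleavage, but those embryos survive poorly, so counting stalls is misleading.

As a first sort, keep one-cell and two-cell stalls. Remove embryos that never stall, cleave irregularly or have acellular patches. Across shock times, expect to lose about seven in ten of those kept to death or abnormality by one day. Confirm ploidy with chromosome spreads on spare embryos.

The better timing may not fill pools faster, since fewer embryos might pass the sort. Divide several clutches equally among starts at 12, 16, 18, 20, 22 and 24 minutes, holding the heat dose constant. For each, divide normal one-day tetraploids by eggs treated. If 18 minutes or a neighboring time wins, use it for every RNA pool. Otherwise, stay at 12 and collect more clutches.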